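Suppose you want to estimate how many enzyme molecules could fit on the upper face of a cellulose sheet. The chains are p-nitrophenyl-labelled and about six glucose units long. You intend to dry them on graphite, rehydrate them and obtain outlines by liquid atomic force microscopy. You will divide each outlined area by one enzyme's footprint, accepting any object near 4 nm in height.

**1. Does that height validate the area?**
No. Prepared this way, these chains give poorly tracked round features on graphite and measurable sheets on mica, both about 4 nm tall. Any error in area passes straight into the enzyme count.

**2. Where should the areas come from?**
Deposit on freshly cleaved mica, rescan, and keep isolated sheets whose outlines repeat.

**3. What does the estimate describe?**
It describes mica-bound, dried and rehydrated sheets, which might differ from those in suspension. Divide their areas by the footprint and report the capacity under that description.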